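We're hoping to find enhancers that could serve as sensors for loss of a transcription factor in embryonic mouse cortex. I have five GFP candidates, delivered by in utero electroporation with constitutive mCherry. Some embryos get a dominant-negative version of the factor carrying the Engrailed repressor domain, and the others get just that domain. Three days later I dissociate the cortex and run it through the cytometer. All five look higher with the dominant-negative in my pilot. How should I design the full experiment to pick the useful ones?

Make each candidate outperform an enhancer that should be indifferent to your factor. Fusions like yours can push up unrelated reporters too, so beating the domain-only embryos could give you a sensor for some general effect, such as increased differentiation. Empty GFP vector won't settle this, because it may remain off either way.

Pick an enhancer, ideally several, from an unrelated cortical cell type that your electroporation reaches. Your factor must not specifically govern the enhancer or those cells. Use your existing backbone and verify countable signal on day three.

Test everything with both effectors, including empty vector and known rising and falling reporters, in about four embryos per group. Then repeat independently. Among mCherry cells, calculate mean percent GFP with the fusion over mean percent GFP with the domain alone. Divide each candidate's fold change by the reference's, and keep significant risers whose quotient is clearly above 1 in both rounds. Watch for near-zero baselines.

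Don't borrow a cutoff. The rough expectation of 2- to 4-fold background has limited support and may not hold in cortex.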